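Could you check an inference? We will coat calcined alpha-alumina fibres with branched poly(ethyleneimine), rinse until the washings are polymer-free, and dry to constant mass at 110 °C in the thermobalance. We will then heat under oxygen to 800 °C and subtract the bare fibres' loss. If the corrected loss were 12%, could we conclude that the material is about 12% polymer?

Moisture would be most people's objection, but your drying step deals with it. More interesting is that you are converting an entire loss into one substance, which overstates it whenever something else joins in. Protein pelleted from cell cultures can likewise exaggerate the yield of non-infectious particles, probably because membrane debris brings protein down too.

With polyamine-coated oxidized carbon nanotubes, the support probably burns along with the coating, so even a blank-corrected result can be two- to threefold high and nitrogen analysis is needed. That requires a support that can burn. Yours is alumina, already fully oxidized and involatile at these temperatures.

So yes, you could report about 12% polymer. Run the programme as planned, subtract the bare-fibre loss over the same interval, and express the result relative to the dry starting mass.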